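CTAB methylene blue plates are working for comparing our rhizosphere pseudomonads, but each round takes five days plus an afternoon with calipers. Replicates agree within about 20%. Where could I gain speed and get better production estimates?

The biggest gain would come from assaying liquid cultures at 48 to 72 hours. Your 20% agreement is reasonable for CTAB plates, but halos also reflect diffusion and CTAB tolerance, so finer measurement won't improve production estimates much.

1. Grow triplicates from a starting OD600 of 0.05 in deep 24-well plates, using 2 mL mineral medium with 2% glycerol at 28°C. Record final OD so you can report output per biomass too.
2. Rank supernatants by oil spreading. Add 10 µL to 20 µL mineral oil floating on 30 mL water, photograph the clearing, and convert to rhamnolipid equivalents with a standard curve. This also detects the cyclic lipopeptides common in rhizosphere pseudomonads, which CTAB can miss.
3. Quantify the best few by LC-MS. For known rhamnolipid producers, orcinol on ethyl acetate extracts, read at 421 nm, is cheaper, though sugar carryover inflates it.

If you prefer agar, misting one- or two-day colonies on ordinary plates with mineral oil in a biosafety cabinet gives immediate, semiquantitative halos. You can also retire the calipers now by photographing plates with a ruler and batch measuring in Fiji.

Before switching, run eight strains spanning your range by both the old and new methods, sampling at 24, 48 and 72 hours to find the earliest stable ranking.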